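Can adding a useful reagent take signal away? Some rapid test strips use the same antibody to label a target and to catch it. More labelled antibody can weaken the line, probably because it arrives first and fills the sites that the catching antibody needs. Where two reagents need one limited thing, favouring either handicaps the other.

Exercise.

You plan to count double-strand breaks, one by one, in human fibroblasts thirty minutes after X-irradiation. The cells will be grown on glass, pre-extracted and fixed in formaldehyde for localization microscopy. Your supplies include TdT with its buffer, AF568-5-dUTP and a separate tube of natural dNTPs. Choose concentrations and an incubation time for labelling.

Solution. The two nucleotide stocks are the rival antibodies, and TdT working at a DNA end is what they both need. Which one wins has to be learned for this enzyme: the natural nucleotides appear to be added much faster. A one-hour apoptosis recipe rich in them loses signals, probably through tails with no dye at all, so you would underestimate the radiation damage. On the strip you would cut back the labelled reagent, but here you must favour it.

Prepare about 100 µL of buffer per coverslip, with TdT, 50 µM dye-dUTP and 10 µM total dNTPs. Incubate for 12 hours at 37 °C, dark and thoroughly humidified. These settings rest on limited evidence, so vary time and dNTPs on equally irradiated coverslips, and choose where counts level off while a no-TdT control remains low.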